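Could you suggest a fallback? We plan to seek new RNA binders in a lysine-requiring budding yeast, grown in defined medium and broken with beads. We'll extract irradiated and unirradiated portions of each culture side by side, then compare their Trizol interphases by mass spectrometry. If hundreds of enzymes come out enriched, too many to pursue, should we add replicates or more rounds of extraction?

Growth differences are the obvious concern with enzymes, but your paired portions share a culture.

I'd look instead at treating everything recovered as attached. Totals also count material that arrives by another route. When a thiol is grafted onto a thin coating on gold, total sulfur can overstate grafting because much of it is bound to the metal.

Your other route is free protein reaching the interphase. In human cells this increases with UV, so separate controls run low and nonbinders look enriched. Neither replication nor repeated extraction cures it. I suspect the same in yeast, but you'll need to check.

Grow cultures with heavy or light lysine, irradiate one, and mix equal amounts before breaking the cells. Enzymes that were merely carried along should fall toward a 1:1 ratio. Immunoblot the remaining candidates with and without RNase, and call them binders only if digestion strengthens the normal-sized band.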